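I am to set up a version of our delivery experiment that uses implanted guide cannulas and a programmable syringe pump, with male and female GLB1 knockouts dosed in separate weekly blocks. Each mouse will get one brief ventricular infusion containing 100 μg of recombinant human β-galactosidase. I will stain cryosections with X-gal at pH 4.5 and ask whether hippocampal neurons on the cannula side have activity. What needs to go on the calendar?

My instinct is to infuse one day and dissect the next, because the enzyme won't linger in cerebrospinal fluid. But clearance from the fluid doesn't tell me when a neuron will turn blue. With or without a pump, this is a single ventricular dose of the same enzyme in the same knockout. At 3 and 24 hours, that gives staining around vessel-like structures, and the hippocampal neurons show up at 48. If I dissect early, I could waste weeks troubleshooting hardware that works.

So I'll pencil in 48 hours. I say pencil because the support is a visual impression, with cells called neurons from their form and place, and my infusions may vary.

Before the first block, I need four to six dosed knockouts, split evenly between 24 and 48 hours. I'll hold the frozen sections until I can stain them all at once, with a neuronal marker. Wild-type sections will tell me the reaction works, and untreated knockout sections will show the background.

I should settle my responses now. If the wild type is blue and the infused brains show nothing at all, I'll check the cannula and assay the enzyme. If I see vessels and nothing else at both times, I'll leave the pump alone and try 72 to 96 hours first. That would be an exploratory step, since I have no evidence that waiting longer pays off.

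If we also want to show arrival in lysosomes, I'll begin with a Western of knockout brain next to purified precursor and look for a mature band about 20 kDa lighter. Four 100 μg doses across two weeks give that band a day after the last one. A single dose might or might not, and ground-up tissue won't reveal the cell type anyway.

The pilot goes on the calendar first. Blue neurons at 24 hours will let me keep next-day dissections. If they appear only at 48, every block gets collected at 48.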